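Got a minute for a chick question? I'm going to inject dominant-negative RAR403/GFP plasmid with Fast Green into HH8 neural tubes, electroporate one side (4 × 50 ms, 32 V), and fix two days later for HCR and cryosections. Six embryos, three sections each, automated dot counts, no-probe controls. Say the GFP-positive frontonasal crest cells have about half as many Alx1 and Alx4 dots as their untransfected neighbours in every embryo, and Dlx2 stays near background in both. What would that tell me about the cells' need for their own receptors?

It would support a cell-autonomous need for retinoic acid receptor function to reach full Alx1 and Alx4 expression. With Dlx2 staying near background, the cells seem to be weakening their frontonasal programme without switching to a pharyngeal arch identity.

The neighbours are what make this persuasive. They share the same tissue, retinoic acid supply and signals from forebrain and ectoderm. If the construct acted only by changing that environment, green and non-green cells should be affected together. Instead, the reduction follows the construct in all six embryos, and those six are your replicates.

I did wonder whether electroporation or GFP alone could lower the counts. But neighbouring crest from the same side went through the same pulses, and you're fixing two days later, well after the acute stress. Carrying a plasmid and making GFP would have to halve both transcripts, consistently, in cells healthy enough to migrate into the face. GFP is normally well tolerated by chick crest, so that is an unlikely explanation for an effect this large. A GFP-only batch is the usual companion for publication, and I'd expect it to show similar counts in green and non-green cells.

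I'd report that blocking receptor-mediated transcription within frontonasal crest cells roughly halves their Alx1 and Alx4 expression. RAR403 interferes with the receptor family broadly, so the conclusion applies to RAR signalling as a whole.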